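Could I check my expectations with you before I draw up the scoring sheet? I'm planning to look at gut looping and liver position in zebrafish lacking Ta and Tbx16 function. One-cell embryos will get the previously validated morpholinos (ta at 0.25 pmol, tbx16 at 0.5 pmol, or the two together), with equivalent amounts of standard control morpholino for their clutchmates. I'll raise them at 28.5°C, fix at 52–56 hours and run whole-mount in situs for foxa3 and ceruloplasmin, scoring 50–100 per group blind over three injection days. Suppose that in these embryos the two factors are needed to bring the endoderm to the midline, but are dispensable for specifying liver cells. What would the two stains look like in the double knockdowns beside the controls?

I'd expect both stains to be present in the double knockdowns, but spread across or split on either side of the midline. In controls, foxa3 should show a single gut tube looping left, with the liver on the left and the pancreas on the right, and ceruloplasmin should mark one left-sided liver. In the doubles, foxa3 should show a broad or divided gut without a normal loop, and ceruloplasmin should typically mark two liver patches, or one stretched across the midline.

That follows because the endoderm starts as a wide sheet that has to converge. If it stays lateral but can still make liver, each side differentiates where it sits.

Could morpholino toxicity give you the same picture? The combined 0.75 pmol is roughly 6 ng, a fairly ordinary load, and you have validated reagents and dose-matched controls. Those controls can't reveal sequence-specific effects, but toxicity usually brings cell death, delay and a small or faint liver. That would be a poor imitation of a divided gut with clear liver expression on both sides, so it doesn't change my expectation. The doubles will have severely reduced trunks and tails, but that is expected from losing these two factors.

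On the sheet, I'd score gut shape (single, broad or split), looping (left, right or absent) and liver position (left, right, midline or bilateral), with a separate column for whether ceruloplasmin is detectable.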